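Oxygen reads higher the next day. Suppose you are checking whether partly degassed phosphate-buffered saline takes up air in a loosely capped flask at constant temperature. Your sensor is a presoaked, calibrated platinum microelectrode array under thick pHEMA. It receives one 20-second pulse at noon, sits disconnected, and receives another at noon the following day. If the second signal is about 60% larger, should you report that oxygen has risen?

Report the increase as oxygen uptake. These sensors do develop a false rise, roughly two thirds in a day, when pulsed every 2 minutes in air-saturated buffer, which is why slow trends are read hourly. That growth comes with frequent pulsing, however. Your measurement uses just two pulses with a whole day's rest between them, far fewer than even an hourly schedule. Convert both currents with your existing calibration, subtract the first concentration from the second, and record the difference as the buffer's oxygen gain over 24 hours.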